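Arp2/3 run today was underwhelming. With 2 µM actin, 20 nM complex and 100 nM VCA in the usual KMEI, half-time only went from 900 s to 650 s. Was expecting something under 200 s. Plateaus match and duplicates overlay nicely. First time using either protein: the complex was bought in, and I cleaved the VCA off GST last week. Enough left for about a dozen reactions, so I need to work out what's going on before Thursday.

My first suspect is the VCA. Cleaving off GST turns a dimer into a much less potent monomer, so 100 nM may be too little, especially for WAVE VCA. It may also be clipped, losing the C-terminal region that binds Arp2/3, or more dilute than you think, since leftover GST inflates A280. Inactive complex comes next. Matching plateaus and duplicates suggest the actin is fine.

Run the VCA on a gel first, and get an intact mass if that's quick, since a small clip is easily missed.

Then spend five reactions, keeping actin at 2 µM. With 20 nM complex, test 100 nM, 400 nM and 1 µM cleaved VCA, plus 100 nM uncleaved GST-VCA, borrowed if necessary. For the fifth, use 60 nM complex with GST-VCA. Run actin alone alongside, and avoid going much higher with VCA because it ties up monomers.

If more VCA helps, use the best dose. If only GST-VCA works, your cleaved stock is probably damaged, so use the fusion for Thursday. If only extra complex helps, or nothing does, suspect the complex, borrow a proven aliquot and ask the supplier for a replacement. That leaves seven reactions for real data. Keep the thawed complex on ice meanwhile, as refreezing can cost activity.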